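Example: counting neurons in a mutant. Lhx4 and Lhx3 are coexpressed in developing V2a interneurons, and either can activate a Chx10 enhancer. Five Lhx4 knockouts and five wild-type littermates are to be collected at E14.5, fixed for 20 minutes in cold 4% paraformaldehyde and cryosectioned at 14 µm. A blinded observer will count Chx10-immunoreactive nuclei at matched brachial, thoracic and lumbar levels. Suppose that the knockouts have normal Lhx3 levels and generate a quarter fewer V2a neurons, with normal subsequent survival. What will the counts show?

The count measures Chx10-positive nuclei, so it represents V2a number only if these neurons are equally detectable in both genotypes. Because Lhx4 can activate a Chx10 enhancer, its loss might dim the marker in neurons that are still present, exaggerating the deficit. That would require Chx10 to fall below the detection threshold in a substantial share of cells. Here Lhx3 is present at normal levels in the same cells and can activate the enhancer itself, so such a fall is unlikely. Moderately dimmer nuclei would still be counted.

Sectioning also inflates counts, since a nucleus can appear in adjacent sections. With equal section thickness and no reason to expect different nuclear sizes, this factor cancels in the ratio. The brief fixation is suitable for transcription factor staining and is shared by both groups, while littermates and matched levels control for stage and position.

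The knockouts should therefore show about 25% fewer Chx10-positive nuclei, or roughly 75 for every 100 in wild types at matched levels. With subsequent survival normal, that difference fairly reflects reduced generation of V2a neurons.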